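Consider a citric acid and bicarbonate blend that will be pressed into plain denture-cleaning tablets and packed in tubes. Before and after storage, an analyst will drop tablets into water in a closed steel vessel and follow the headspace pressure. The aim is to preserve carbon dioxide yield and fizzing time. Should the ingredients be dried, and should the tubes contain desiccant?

Start with what sets the reading. For headspace volume V at absolute temperature T, a pressure rise ΔP corresponds to n = ΔP × V/(RT) moles of gas, where R is the gas constant. Some carbon dioxide stays dissolved, so keep the water volume, temperature, vessel and tablet mass constant. The fraction of yield retained is then approximately the stored tablet's final ΔP divided by the fresh tablet's.

Moisture in the tube lets acid and bicarbonate react early. Gas lost then is unavailable at testing, so the ratio falls. Excluding water therefore protects the yield.

A different consideration enters when a pressure trace ends with a wet outlet bursting. In lacquered gelatin capsules without enteric covering, pre-dried acid slows pressurization and cuts burst pressure by over half. These tablets have no shell or outlet, and their trace simply levels off when the reaction finishes. There is also no gelatin for a desiccant to embrittle.

Dry the ingredients, press the tablets in dry air, and close the tubes with desiccant inside.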